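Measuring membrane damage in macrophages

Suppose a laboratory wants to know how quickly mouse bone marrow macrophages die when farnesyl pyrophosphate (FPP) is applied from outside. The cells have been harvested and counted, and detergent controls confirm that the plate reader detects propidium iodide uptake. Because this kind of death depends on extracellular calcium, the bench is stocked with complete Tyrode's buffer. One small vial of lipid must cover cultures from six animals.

Fluorescence rises when FPP reaches cells and, with calcium, makes them permeable. In complete Tyrode's buffer, however, FPP can precipitate. Therefore, wash the macrophages free of calcium, give FPP in 0.9% NaCl containing the dye, and wait 10 minutes. Then add CaCl₂ to 2 mM and read immediately for an hour. P815 cells need roughly 10 µg/mL this way, against 30–60 µg/mL in Tyrode's, but macrophages require their own titration. Precipitation is the likely rather than proven explanation, so try both addition orders in one buffer.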